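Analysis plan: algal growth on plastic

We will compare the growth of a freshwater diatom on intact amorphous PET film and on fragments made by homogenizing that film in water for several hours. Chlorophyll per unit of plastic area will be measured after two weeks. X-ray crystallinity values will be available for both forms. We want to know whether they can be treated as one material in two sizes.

Crystallinity cannot settle this, because such homogenization converts mobile amorphous PET to rigid amorphous PET without significantly altering it. Both forms will undergo first-heating differential scanning calorimetry, calibrated for heat capacity. Per gram, we will calculate:

- Mobile fraction = glass-transition heat-capacity step/(0.405 J/(g·K)).
- Crystallinity = (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g).
- Rigid fraction = 1 − mobile fraction − crystallinity.

The shift concerns the plastic and does not itself predict algal growth. If the fragments show a smaller step at equal crystallinity, we will report them as differing in both size and physical state.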